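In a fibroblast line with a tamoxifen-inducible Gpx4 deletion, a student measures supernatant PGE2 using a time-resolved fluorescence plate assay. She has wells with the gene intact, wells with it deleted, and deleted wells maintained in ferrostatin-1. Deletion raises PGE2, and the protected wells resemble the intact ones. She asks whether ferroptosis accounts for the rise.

**1. Does that resemblance answer her question?**

No. Ferrostatin-1 can reduce normal prostaglandin output, masking a rise that deletion still causes.

**2. Which comparison would help?**

She should give intact cells ferrostatin-1 too, then calculate the deleted-to-intact ratio with and without the drug. Rescue beyond basal suppression means the ratio clearly falls to about one, supported by the interaction in a two-way ANOVA on log concentrations.

**3. What demonstrates net release?**

Deleted wells must exceed both intact wells and medium incubated without cells, because dying cells may merely stop consuming oxylipins.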